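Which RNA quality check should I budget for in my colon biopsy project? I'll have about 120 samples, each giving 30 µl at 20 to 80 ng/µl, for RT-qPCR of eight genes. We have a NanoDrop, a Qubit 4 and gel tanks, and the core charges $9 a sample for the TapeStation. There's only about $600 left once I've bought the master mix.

I'd run NanoDrop and Qubit on everything and budget $270 for 30 TapeStation samples. All 120 would cost $1,080, and RT-qPCR with short amplicons (70 to 150 bp) tolerates moderate degradation.

1. Check purity on the NanoDrop, looking for a 260/280 near 2.0. A low 260/230 is common at these concentrations, so test for inhibition before cleaning anything up. Fivefold less RNA in the RT should add about 2.3 cycles.
2. Quantify 2 µl with the Qubit RNA BR assay, allowing about $200 for reagents and tubes. An RT input of 200 ng needs only 10 µl of your weakest sample.
3. Send 12 early extractions to the TapeStation, so you can fix problems promptly, then 18 covering your groups, batches and worst-looking preps. A RINe of 6 or above is generally fine. Check that inflamed or diseased biopsies aren't consistently worse than controls.
4. Keep the remaining $130 for samples whose reference genes run more than two cycles late.

If quality varies widely, screen everything with a 3′:5′ qPCR assay, which needs oligo(dT)-primed cDNA, two primer pairs and extra master mix. A bleach gel is cheaper for spotting gross degradation, but uses about 200 ng per lane. Your Qubit's RNA IQ assay may overrate badly degraded RNA, so rely on it only if it tracks RINe in both good and poor biopsy preps.

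Set aside 3 µl at extraction so that later checks don't mean thawing the stock.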